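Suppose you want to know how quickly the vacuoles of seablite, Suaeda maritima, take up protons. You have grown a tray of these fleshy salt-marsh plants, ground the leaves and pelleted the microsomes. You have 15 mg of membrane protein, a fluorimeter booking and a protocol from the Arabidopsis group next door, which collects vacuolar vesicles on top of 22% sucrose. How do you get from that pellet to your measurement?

First find out where your tonoplast bands. The borrowed protocol assumes it is the lightest membrane. Yet in shoots of another succulent halophyte, Salicornia bigelovii, it sits at an estimated 1.11–1.13 g/mL, about 26–31% sucrose by weight. Most would sink through a 22% step. That estimate comes from just one species, so check your seablite.

Prepare microsomes in buffer matched to the sap's osmolality. Layer them on a continuous 20–45% sucrose gradient and spin at 100,000 × g for about 14 hours at 4°C. Take twelve equal fractions, read each by refractometer, and blot for V-ATPase to find tonoplast, P-type H⁺-ATPase for plasma membrane, and PsbA for thylakoids.

Now ask where most of the total V-ATPase lies. Remember, a light band can look beautifully pure and hold very little. Pool the peak, or choose steps just lighter and just denser than it and collect between them. Check for endoplasmic reticulum and mitochondria too. Before measuring rates, confirm sealed, working vesicles by bafilomycin-sensitive fluorescence quenching that ammonium reverses.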